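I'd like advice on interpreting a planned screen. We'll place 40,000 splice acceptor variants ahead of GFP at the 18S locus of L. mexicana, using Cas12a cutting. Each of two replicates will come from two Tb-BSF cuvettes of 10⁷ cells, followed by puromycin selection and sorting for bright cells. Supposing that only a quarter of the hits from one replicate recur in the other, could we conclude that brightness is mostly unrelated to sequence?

Comparing two hit lists presumes that both runs tested the same candidates. If each run draws a small random share of a large collection, even a flawless assay gives lists that mostly differ.

Your draw happens at transfection. Tb-BSF yields roughly 10,000–14,000 integrants from each pair of cuvettes, so any given variant has about a one in four chance of being in a replicate. Your supposed overlap is therefore what perfectly reproducible brightness would produce, and you could dismiss a real sequence effect.

Fill both pools before comparing them. Cas12a cutting gives one transfectant per 70–100 cells when paired with the Lonza Basic Parasite Nucleofector kit, whereas Tb-BSF is some 20-fold poorer, an unexplained difference. For 100-fold coverage, use four kit cuvettes per replicate, each with 10⁸ cells plus 10 µg of donor and 10 µg of crRNA template in 120 µL. Pulse on X-001 in a Nucleofector 2b, count transfectants by limiting dilution, and sequence each unsorted pool against the plasmid library to see which variants both contain.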